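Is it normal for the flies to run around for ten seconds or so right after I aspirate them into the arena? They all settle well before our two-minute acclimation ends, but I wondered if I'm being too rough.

Yes, that's normal. A brief burst of running is an ordinary startle response to being moved, and settling in about ten seconds suggests your handling is fine. Rough aspiration tends to show up as damaged wings, limping or trouble righting themselves. Keep using a gentle puff and the same two-minute acclimation for every group, and carry on.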